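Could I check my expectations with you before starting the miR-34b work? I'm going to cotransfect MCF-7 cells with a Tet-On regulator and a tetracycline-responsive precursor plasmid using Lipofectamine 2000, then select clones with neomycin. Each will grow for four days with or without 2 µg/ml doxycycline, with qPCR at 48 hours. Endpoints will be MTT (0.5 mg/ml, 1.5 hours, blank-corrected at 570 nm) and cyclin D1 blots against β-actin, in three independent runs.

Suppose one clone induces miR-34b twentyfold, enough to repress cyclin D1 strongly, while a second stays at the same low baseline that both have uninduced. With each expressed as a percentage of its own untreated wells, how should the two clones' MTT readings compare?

MCF-7 cells depend substantially on cyclin D1 to pass through G1, so strong repression by around 48 hours should leave fewer cells by day four. Expressing each clone against its own untreated wells largely removes differences in seeding and baseline MTT activity.

The main alternative to consider is doxycycline itself, which can inhibit mitochondrial translation and affect both growth and dye reduction. At 2 µg/ml for four days, I'd expect that effect to be modest. Your second clone also receives the same exposure without inducing miR-34b, so it shows you the drug's contribution. To erase or mimic the contrast, doxycycline would have to suppress both clones severely or affect two clones of the same line very differently, and neither is likely at this dose.

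You should see a clearly lower percentage in the inducing clone, with the non-inducing clone near 100% or slightly below and its cyclin D1 largely unchanged. As a rough guide, losing half to one doubling would put the inducing clone at 50% to 70% of its untreated wells. That gap would support growth suppression associated with miR-34b induction, although MTT alone won't separate arrest from cell death.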